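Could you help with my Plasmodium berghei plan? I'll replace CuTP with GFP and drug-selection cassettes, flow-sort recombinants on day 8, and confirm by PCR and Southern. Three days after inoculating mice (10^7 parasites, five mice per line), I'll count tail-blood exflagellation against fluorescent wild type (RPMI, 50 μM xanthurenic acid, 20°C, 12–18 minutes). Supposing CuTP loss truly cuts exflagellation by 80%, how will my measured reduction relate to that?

The measured reduction will track the true one provided that the sorted population is essentially all knockout and both lines are assayed in a comparable state.

Residual wild type is the first consideration, because sorting does not produce a clone. If a fraction f of the parasites retains CuTP, the apparent reduction becomes roughly 80% × (1 − f). Contamination of 5% would give 76%, and it would take about 25% to bring the result down to 60%. Drug selection and GFP sorting should leave much less than that, and PCR for the intact locus and the Southern would reveal a substantial admixture. Three days of growth gives a trace contaminant little opportunity to take over.

A second possibility is that the lines reach different male gametocyte densities. If the knockout had half as many, an 80% defect per male would appear as 90% in raw counts. Equal inocula and early sampling limit such divergence, and nothing given suggests a large growth defect. A Giemsa smear from the same bleed would distinguish fewer males from poorer activation.

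The assay conditions themselves are appropriate. Cooling to 20°C with 50 μM xanthurenic acid provides a strong trigger, and 12–18 minutes covers the usual peak of exflagellation. The fluorescent comparator also broadly controls for reporter expression.

The measured reduction should therefore be close to 80%, with the knockout producing about one fifth as many exflagellation centres as wild type at matched red-cell density. Mouse-to-mouse scatter is expected, but no substantial systematic bias is likely.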